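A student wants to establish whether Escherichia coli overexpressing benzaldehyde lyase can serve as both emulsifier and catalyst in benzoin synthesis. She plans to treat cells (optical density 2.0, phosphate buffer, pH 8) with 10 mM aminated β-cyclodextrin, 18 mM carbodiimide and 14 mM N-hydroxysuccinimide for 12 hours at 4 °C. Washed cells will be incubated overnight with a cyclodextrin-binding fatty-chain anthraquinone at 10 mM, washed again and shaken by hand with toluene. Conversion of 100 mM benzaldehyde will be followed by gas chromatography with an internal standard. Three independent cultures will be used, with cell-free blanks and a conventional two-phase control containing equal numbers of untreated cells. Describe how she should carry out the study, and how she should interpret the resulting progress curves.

She should proceed as planned, matching phase volumes, temperature and agitation, shading the light-sensitive anthraquinone, checking that droplets persist, and sampling frequently early on. A stable emulsion that forms benzoin, with none in the blanks, establishes both roles. A steeper initial curve than the control's shows that the emulsion format is faster, while plateaus show final conversion rather than activity.

Cells surrounding droplets sit beside the toluene that holds most of the substrate, so supply should improve. Might the coat obstruct entry? That would require a dense, sealing layer, whereas this one is roughly a few nanometres thick, and small, lipophilic benzaldehyde already crosses membranes readily. It should not change her interpretation.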